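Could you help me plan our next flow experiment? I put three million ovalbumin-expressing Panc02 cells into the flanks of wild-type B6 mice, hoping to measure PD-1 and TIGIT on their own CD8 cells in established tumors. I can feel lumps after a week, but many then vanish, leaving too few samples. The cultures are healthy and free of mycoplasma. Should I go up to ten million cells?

Lumps like these usually vanish because ovalbumin provokes an early CD8 attack, which extra cells may not overcome. Keep your inoculum and inject 200 µg of depleting anti-CD8 intraperitoneally that same day, once only. Every mouse may then grow a tumor, though the evidence is narrow, so pilot against an isotype control.

Your readout should survive. Confirm recovery in blood and harvest around week three, expecting plentiful CD8 cells displaying exhaustion markers. If you add immunotherapy, include undepleted treated mice and CD103 staining, because interrupting that first response can compromise later cures.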